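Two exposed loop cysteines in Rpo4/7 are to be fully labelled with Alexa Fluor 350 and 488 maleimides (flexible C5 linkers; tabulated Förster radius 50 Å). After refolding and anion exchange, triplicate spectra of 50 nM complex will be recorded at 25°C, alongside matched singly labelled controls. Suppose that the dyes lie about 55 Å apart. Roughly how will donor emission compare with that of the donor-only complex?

The tabulated Förster radius treats the dyes as small molecules tumbling freely in water, with random relative orientations and their usual quantum yields. The question is whether they still behave that way on Rpo4/7.

A dye that lodges against the protein could invalidate the assumed κ² of 2/3. At 55 Å, though, κ² would have to fall to about 0.4 to bring transfer down to 25%, or rise to about 1.2 to bring it up to 50%. Such shifts need a sustained orientational preference. Exposed loops and flexible C5 linkers should let both dyes sample many orientations, so I would expect a much smaller error. Local quenching could also alter the donor's quantum yield, but your matched donor-only complex accounts for the brightness change, and the radius depends only on the sixth root of that yield.

The calculation also assumes one donor and one acceptor per complex. Labelling both cysteines with a dye mixture would produce some donor-donor complexes and dilute the quenching. I take your refolding step to mean that separately labelled subunits are assembled, with anion exchange removing unpaired material, which gives the required pairing.

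The efficiency is therefore 1/[1 + (55/50)⁶], or about 0.36. Expect donor emission to be roughly 64% of the donor-only value, a drop of about a third. Read it near 440 nm, where Alexa 488 contributes essentially nothing. You should also see extra acceptor emission near 520 nm after subtracting the donor tail and direct acceptor excitation.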